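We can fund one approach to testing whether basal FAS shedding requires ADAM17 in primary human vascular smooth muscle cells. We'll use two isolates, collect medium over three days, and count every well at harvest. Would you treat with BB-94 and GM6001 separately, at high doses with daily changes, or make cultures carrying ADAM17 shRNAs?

Unequal growth is the usual objection to either approach, but your counts will let you correct for it.

What separates them is whether you can verify the intervention. When you can't tell that a target has been disabled, a lack of response says little about its importance. Two similar agents may also share a blind spot, so their agreement can be falsely reassuring.

These two drugs do share one. Both leave most three-day FAS shedding intact in your cell type, despite generous, repeated dosing, whereas removing ADAM17 clearly reduces it. Why they disagree with knockdown remains unknown. You would probably get two matching, nearly negative results and dismiss an enzyme that matters.

Spend the money on stable knockdown, since the inhibitors cannot exclude ADAM17. Use two independent hairpins, with untransduced, empty-vector and non-targeting controls, and run western blots as collection begins and ends. With at least three biological replicates and both isolates, calculate the reduction in FAS per cell as 1 − (knockdown ÷ non-targeting control). If funds stretch, compare TIMP-3 overexpression with TIMP-1 and TIMP-2 at nonlethal doses, looking for inhibition by TIMP-3 only. Accept dependence if both hairpins reduce shedding, and treat poor depletion or disagreement as inconclusive.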